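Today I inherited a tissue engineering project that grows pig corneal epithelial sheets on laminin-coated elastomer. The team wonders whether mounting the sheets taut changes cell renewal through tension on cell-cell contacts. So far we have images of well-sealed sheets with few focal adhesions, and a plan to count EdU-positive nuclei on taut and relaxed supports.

Tightening the support will pull on the laminin attachments as well as the contacts. That can activate focal adhesion kinase (FAK), however few adhesions I see, and its push toward division could hide restraint from the junctions. The planned counts would give me only the net effect.

I need taut and relaxed pairs with vehicle, with FAK inhibitor, and with inhibitor plus either control or α-catenin knockdown. Knocking down without the drug might leave me nothing to reverse.

I will try 10 µM PF-573228, present from two hours before mounting until fixation, and adjust to the lowest dose that stops any rise in basal FAK phosphorylation while cells remain attached and cycling. My Tyr925 antibody needs validating in pig. After six hours at 20% strain, I will label for two hours, still taut.

Across four or more preparations, I will compare log(taut fraction/relaxed fraction). A negative value under inhibition, erased by α-catenin loss, would support junctional restraint.

Results elsewhere are inconsistent, and cornea might respond oppositely. I will establish the direction here and confirm it by blocking FAK another way.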